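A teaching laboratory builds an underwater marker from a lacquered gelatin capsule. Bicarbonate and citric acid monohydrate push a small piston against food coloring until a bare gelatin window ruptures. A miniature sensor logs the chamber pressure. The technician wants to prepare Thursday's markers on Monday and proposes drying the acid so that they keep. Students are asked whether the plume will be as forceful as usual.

**1. What sets the pressure at which the window opens?**

It opens when rising pressure meets its strength, which appears to fall as the gelatin soaks. The piston does not change this. Slower gas production means a longer soak and a weaker burst.

**2. How should the technician prepare the markers?**

The acid should stay undried, because its own water helps the reaction inside a nearly watertight shell. Removing it could sacrifice over half the pressure. Instead, mix, fill, seal and heat-seal in foil at 15–19% relative humidity. Store at room temperature without desiccant to avoid brittle shells. Firing will probably be later but similarly forceful. Evidence for this design is lacking, so log at least five fresh and five stored markers.

**3. What if the delay must also stay constant?**

Use dried acid and dry air, but shield the window. Substitute water-permeable polyurethane for the lacquer beside the powder, then enteric-coat body and window. Allow 30 minutes in simulated gastric fluid for pressure to accumulate before triggering release in intestinal fluid.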